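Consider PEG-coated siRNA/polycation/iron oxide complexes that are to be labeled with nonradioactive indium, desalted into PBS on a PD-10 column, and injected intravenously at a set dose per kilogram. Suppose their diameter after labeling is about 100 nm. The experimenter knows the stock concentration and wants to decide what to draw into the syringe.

1. Does 100 nm describe the collected pool?

It does so only partly. Small particles remain, but after desalting there are also micron-scale aggregates, which could lodge in lung capillaries.

2. What should happen before injection?

Pass the pool through a sterile 0.22 µm filter. This eliminates the large population, with a loss of about one fifth at that step.

3. How much goes into the syringe?

Preparation dilutes the complexes, making the stock value misleading. Measure the filtrate's concentration, divide it into the product of dose per kilogram and body mass, and draw that volume.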